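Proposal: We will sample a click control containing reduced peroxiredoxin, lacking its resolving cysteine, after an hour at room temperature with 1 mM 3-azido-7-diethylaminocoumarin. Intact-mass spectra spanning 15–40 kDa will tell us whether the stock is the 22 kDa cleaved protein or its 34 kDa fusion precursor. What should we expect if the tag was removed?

Review: The protein meets a concentrated reagent before identification, which can create additional forms. Heating amino esters with base during sulfamide coupling similarly yields unwanted stereoisomers, probably through proton removal. Here, millimolar azide can modify the reactive thiol within the hour, without copper or alkyne, giving a sulfenamide at +230 Da (azide minus N₂) and sulfur loss at −32 Da.

Those products mislead only when the conclusion depends on small mass differences. Your alternatives lie 12 kDa apart, so every such form stays beside its own parent. Expect signal around 22 kDa if the tag was removed, and around 34 kDa if it remains. Proceed as proposed.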